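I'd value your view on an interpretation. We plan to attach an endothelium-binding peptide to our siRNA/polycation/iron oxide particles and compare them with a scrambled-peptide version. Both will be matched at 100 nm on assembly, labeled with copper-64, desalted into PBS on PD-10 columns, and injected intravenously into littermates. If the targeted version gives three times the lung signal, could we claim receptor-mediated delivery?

Your size matching comes before the last operation that could change size. Particles built by electrostatic attraction can gather into larger bodies during purification. The likely contributors are resin contact and weak repulsion in the new buffer, though neither is proven.

In your system, the PD-10 step can produce aggregates of a micron or so, which can lodge in pulmonary capillaries. The scrambled control may not cancel this, since two surfaces needn't clump equally. If the targeted version aggregates more, you would credit the receptor with mechanical trapping, so the threefold difference alone wouldn't support your claim.

Remove the aggregates that desalting can introduce by putting each pool through a sterile 0.22 µm PVDF filter. Expect to lose only about a fifth, but verify that for each version. In a nonradioactive rehearsal, size both after labeling, desalting and filtration, and require comparable single populations with polydispersity indices below about 0.3. Check on agarose that siRNA is released only with heparin.

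A lung difference that persists would be better evidence of targeting, although the filter's effect on biodistribution is inferred from its effect on size. Because the two versions may be recovered unequally, measure particle concentration and activity in each filtrate, and set the injection volumes from those.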